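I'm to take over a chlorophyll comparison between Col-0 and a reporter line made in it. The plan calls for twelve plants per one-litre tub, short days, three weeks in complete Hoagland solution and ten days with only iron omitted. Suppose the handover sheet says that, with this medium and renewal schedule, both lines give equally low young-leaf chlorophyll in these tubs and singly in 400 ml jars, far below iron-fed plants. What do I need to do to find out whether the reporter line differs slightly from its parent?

First I need a treatment that really turns the leaves yellow. Iron-starved Arabidopsis can hold on to its colour when too many plants share the solution. It also yellows less if manganese and zinc are lowered together, as those metals are responsible for a share of the symptom. Whether they lie behind the density effect is a separate, open question.

Twelve plants in a litre have about 83 ml each. Knowing nothing else, I would give them 100–400 ml. But the sheet already answers the question for both lines in this medium: they yellow clearly in the tubs, and a 400 ml jar makes them no yellower. I have no reason to thin them or run another pilot. The recipe is also fine, with manganese, zinc and sulphate untouched.

That leaves the ordinary work.

1. I'll prepare four tubs for each combination of line and iron treatment, with twelve plants and one litre in every tub.
2. I'll grow them for three weeks with 25 µM Fe(III)-EDTA, keeping the existing short-day cabinet settings.
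3. I'll move half the tubs to iron-free solution and give the others fresh complete solution. For the next ten days, all will follow the existing renewal schedule.
4. For each sample, I'll cut five discs of 0.35 cm diameter from the youngest leaves and shake them in 1 ml of pure acetone, away from light.
5. I'll read absorbance at 661.6 and 644.8 nm. Total chlorophyll in µg/ml is 7.05 × A661.6 + 18.09 × A644.8.
6. I'll multiply by the extract volume and divide by the combined disc area, 0.48 cm², to get µg/cm².
7. I'll take one mean per tub and compare how far each line falls below its own iron-fed control.

I can book the cabinet and sow for twelve plants per tub.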